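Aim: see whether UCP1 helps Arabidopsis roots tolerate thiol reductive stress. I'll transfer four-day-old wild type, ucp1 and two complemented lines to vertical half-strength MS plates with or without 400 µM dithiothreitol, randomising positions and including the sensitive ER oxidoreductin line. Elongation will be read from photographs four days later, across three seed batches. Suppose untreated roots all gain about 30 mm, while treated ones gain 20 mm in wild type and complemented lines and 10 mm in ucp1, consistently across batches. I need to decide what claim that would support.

Untreated roots grow equally, so the mutant has no general elongation defect that could explain the result. Dithiothreitol (DTT) reduces growth by about one third in wild type and two thirds in ucp1. Restoration in two complemented lines ties that difference to UCP1 rather than to a background mutation. The remaining question is which property of DTT the roots are responding to.

One possibility is that the mutant responds to the carbon skeleton or the cyclic disulfide formed on oxidation. To explain the result, one of these would have to halve mutant growth relative to wild type at no more than 400 µM. That concentration is negligible osmotically, and neither a threitol-like skeleton nor the stable, weakly oxidising disulfide has an evident route to such selective toxicity. Reduced DTT, by contrast, readily enters cells and disrupts disulfide formation at this dose. The expected sensitivity of the ER oxidoreductin line would support that activity on these plates. Oxidised DTT would be a reasonable extra control, but the conclusion does not hinge on it.

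DTT also oxidises in air, losing strength and generating some peroxide. The usual acidity of MS medium, around pH 5.7, keeps very little of it as reactive thiolate and slows this process, while roots readily remove gradually formed peroxide. Any decline in dose is shared across genotypes, so it would more likely soften the contrast than create it.

The result would support the claim that UCP1 contributes to maintaining Arabidopsis seedling root elongation under DTT-induced thiol reductive stress. Mutants retain about 33% of untreated growth, compared with 67% in wild type and complemented lines, and this should be reported as a genotype-by-treatment interaction. The experiment does not establish how UCP1 protects, so a role for uncoupling, metabolite transport or faster respiratory disposal of thiol electrons would need separate measurements.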